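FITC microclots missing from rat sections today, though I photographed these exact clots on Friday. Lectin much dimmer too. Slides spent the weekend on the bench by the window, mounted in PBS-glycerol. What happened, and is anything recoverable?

This is almost certainly photobleaching. FITC fades quickly in daylight, especially without antifade, and the dimmer lectin fits. The clots are probably still there.

Find one using Friday's photos and look with DIC or phase contrast. Material still in the lumen points to bleaching. Check the mount too, since drying or acidic glycerol can also dim FITC. Remounting at about pH 8.5 can help with those, but won't revive bleached dye.

- Use spare sections kept in the dark if you have them, as that's the easiest fix.
- Otherwise, float the coverslips off in PBS and try an anti-fluorescein antibody with a red or far-red secondary. It may still recognize the label after light exposure, so test one section first.
- If that fails, stain for fibrin(ogen) with an antibody that recognizes your clots' species. It may also label endogenous fibrin, so match against your photos.
- Restain with lectin at about 5 to 10 µg/mL. If the original was given intravenously, the new stain will show vessels regardless of whether they were perfused.

Friday's images remain valid, but don't compare intensities with faded or restained slides. Next time, use an antifade such as ProLong Gold or Vectashield and store the slides in a closed box at 4 °C.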